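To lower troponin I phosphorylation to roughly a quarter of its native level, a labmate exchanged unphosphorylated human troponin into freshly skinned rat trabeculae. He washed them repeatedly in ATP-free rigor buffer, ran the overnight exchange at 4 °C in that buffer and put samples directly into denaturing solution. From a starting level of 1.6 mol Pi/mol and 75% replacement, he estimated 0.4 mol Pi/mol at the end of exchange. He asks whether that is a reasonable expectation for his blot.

His estimate is reasonable. Dilution can underestimate phosphorylation when fresh trabeculae are exchanged overnight with ATP, probably because kinases that survive skinning phosphorylate the new troponin I even at 4 °C. Anyone needing an unphosphorylated baseline under those conditions should follow the exchange with lambda phosphatase.

These trabeculae, however, were washed and exchanged without ATP. Any retained kinase had no phosphate donor, and the samples were denatured before meeting ATP again. The phosphate left should therefore be on the native troponin that was not replaced. The usual calculation applies: multiply the starting level by the unexchanged fraction, giving 1.6 × (1 − 0.75) = 0.4 mol Pi/mol.

He should go ahead with the blot, using rat and human standards so that he assigns the Phos-tag bands correctly, and report the measured value beside the estimate. There is no reason to add a phosphatase step. He wanted a partial reduction, and the enzyme would remove the phosphate he meant to keep, along with that on other myofilament proteins.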